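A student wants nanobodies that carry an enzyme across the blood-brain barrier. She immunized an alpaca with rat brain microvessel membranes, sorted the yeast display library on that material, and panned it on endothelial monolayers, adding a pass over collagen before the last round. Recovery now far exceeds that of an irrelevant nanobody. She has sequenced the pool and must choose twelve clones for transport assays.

**Should she choose the twelve most abundant?**
Not yet. Both the membranes and the monolayers can contain extracellular matrix, so matrix binders may outnumber the surface binders that transport requires.

**Why are her precautions insufficient?**
Matrix binders also beat an irrelevant nanobody, and one late collagen pass probably misses most of them.

**What should she do first?**
She should pan again, subtracting on decellularized matrix from her endothelial cells in every round, including the first. She can choose once recovery (yeast recovered divided by yeast applied) is much higher on cells than on matrix.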